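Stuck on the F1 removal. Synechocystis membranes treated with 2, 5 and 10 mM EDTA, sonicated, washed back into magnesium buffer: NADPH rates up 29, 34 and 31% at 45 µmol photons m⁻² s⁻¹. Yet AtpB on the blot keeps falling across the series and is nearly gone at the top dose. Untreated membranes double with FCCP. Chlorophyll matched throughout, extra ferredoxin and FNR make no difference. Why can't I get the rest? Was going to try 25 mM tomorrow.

Skip 25 mM. EDTA removes phycobilisomes along with F1, so in dim light antenna loss is probably cancelling your uncoupling gain. They contain no chlorophyll, so matching it hides the loss. Blot for phycocyanin, then add purified phycobilisomes to untreated and washed 10 mM membranes (18 µg phycocyanin, 9 µg allophycocyanin and 5 µg chlorophyll per mL). Incubate for 20 minutes in darkness at room temperature, pellet and assay, increasing the dose until rates level off.

If a gap remains, compare both, with and without FCCP, at 45 and at saturating light.

1. If stripped membranes catch up only in bright light, they are still light limited, so assay there.
2. If they stay below untreated plus FCCP, even with FCCP in bright light, the treatment has cost capacity. Sonication releases plastocyanin and cytochrome c6, so sonicate less and add either back at about 5 µM. If oxygen evolution with DCBQ has also fallen, use 2 mM EDTA and restore 5 mM CaCl2 afterwards.
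3. If FCCP restores the full rate, they still hold a gradient. Use the uncoupler if your experiment allows.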